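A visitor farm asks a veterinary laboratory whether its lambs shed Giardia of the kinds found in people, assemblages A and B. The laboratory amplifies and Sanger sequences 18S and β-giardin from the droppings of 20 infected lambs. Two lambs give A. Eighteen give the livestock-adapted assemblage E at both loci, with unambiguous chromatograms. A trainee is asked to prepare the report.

**1. The usual approach calls two matching E results negative, which can overlook zoonotic carriage. Why?**

A lamb may carry several assemblages, while each PCR amplifies mainly the one it favours. The trace then looks pure. Two assays can also neglect the same assemblage, as 18S and β-giardin often do with B. Their agreement shows that E is present but cannot show that it is alone.

**2. What should the trainee do before classifying each lamb?**

Choose loci for the assemblages they reveal as well as for how readily they amplify. Keep 18S as the screen, confirming that the fragment separates the relevant assemblages, and run both β-giardin and glutamate dehydrogenase (GDH) on every sample. GDH may fail often, but it can uncover hidden B. Triose-phosphate isomerase or assemblage-specific PCRs are reasonable extras.

Write down all assemblages seen. A result of E, E and B would indicate a probable mixture. Repeat it, because contamination or recombination can also produce discordance.

Assign "yes" for reliable A or B anywhere. Assign "no", meaning none detected, only after assays capable of finding both in mixtures have worked. If those assays failed or were skipped, an E result remains "undetermined".

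**3. How should the panel be checked and the findings reported?**

For each assay and assemblage, calculate:

Detection fraction = samples detected by that assay ÷ samples detected by any assay.

Do this separately for each host species. The fraction overstates sensitivity, because infections that every assay missed never enter the denominator. Evidence from pets is limited and may not transfer to sheep or other primers, so borrow no correction factors. Test known mixtures of E with A and with B for a more direct check.

At present, the report should say that at least 2 of 20 infected lambs (10%) carry a potentially zoonotic assemblage, with 18 undetermined. This does not demonstrate transmission to visitors.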